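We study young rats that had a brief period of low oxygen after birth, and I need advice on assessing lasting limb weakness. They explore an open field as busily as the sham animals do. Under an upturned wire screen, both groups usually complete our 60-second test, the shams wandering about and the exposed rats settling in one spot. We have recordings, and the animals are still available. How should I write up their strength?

What stands out is that rats which are busy on the floor stop moving once upside down. They may be saving effort, with hind paws hooked through the screen and tails braced around the wire. Quite weak animals could match the shams that way, so for now write that hang time was similar and strength is undetermined.

Go through the recordings for seconds spent moving, paw hooking and tail use. Next, take away the extra holds by fixing one metal rod between posts above thick padding. Mice use a 3 mm rod, so pilot a size your rats can grasp but cannot walk on. The evidence comes from a single mouse line, so check that most shams succeed with practice.

Run three one-minute trials, noting when each rat falls and whether it hauls up its hindquarters and travels or merely dangles. Treat reaching a post as success. Analyze the trials separately with Welch's test, switching to a censored analysis if successes are frequent. Cross-check against foot slips on a beam, and remember that the rod tests trunk control and coordination along with strength.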